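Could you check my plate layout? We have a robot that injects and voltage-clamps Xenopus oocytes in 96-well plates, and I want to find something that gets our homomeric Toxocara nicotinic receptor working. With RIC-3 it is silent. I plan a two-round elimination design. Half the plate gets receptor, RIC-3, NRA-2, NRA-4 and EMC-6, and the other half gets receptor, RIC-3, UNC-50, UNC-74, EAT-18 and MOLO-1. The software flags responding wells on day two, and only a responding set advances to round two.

Change the layout, because elimination assumes that a useful protein stays useful in company. In oocytes, helpers that work separately can give almost no current together. Your first round could discard all three of your best candidates.

Assign 15 wells each to receptor plus RIC-3, that baseline plus NRA-2, baseline plus NRA-4, baseline plus EMC-6, and a proven related receptor. Keep the two NRA proteins apart despite their reputation as partners. Use spare wells for repeats before trying the other four candidates.

Program 50 nL injections containing 12.5 ng of each cRNA, and apply 100 µM acetylcholine. Read all groups in the same session and continue through day three at least. Check that the software can flag responses of a few tens of nanoamperes.

Repeat the winner with another frog's oocytes. Then introduce one extra helper per group, balancing total RNA with an unrelated cRNA, and advance only mixtures that outperform the best single helper. If no single helper works, run pairs. The evidence here is narrow and combinations sometimes help, so let those plates decide.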